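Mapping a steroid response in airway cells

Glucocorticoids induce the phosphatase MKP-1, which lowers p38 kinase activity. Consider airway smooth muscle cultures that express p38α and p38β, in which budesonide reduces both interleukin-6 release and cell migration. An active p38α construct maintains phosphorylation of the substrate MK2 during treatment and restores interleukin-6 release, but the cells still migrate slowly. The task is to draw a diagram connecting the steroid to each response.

Such patterns can arise when one regulator switches off several kinases that serve different outputs. Supplying p38α restores its own outputs, while any that require an inhibited p38β stay suppressed. Both phosphorylate MK2, so that control cannot justify drawing migration outside the family.

Confirm which isoforms budesonide inhibits, then ask whether two distinct inhibitors covering them slow migration without steroid. Next, silence the glucocorticoid receptor and MKP-1 in turn during treatment. Recovery places migration downstream of them, although MKP-1 also acts on JNK and ERK.

The assignment rests chiefly on separate knockdowns of p38α and p38β, each verified to spare the other. Measure both responses together. Divided labor predicts that interleukin-6 follows p38α and migration follows p38β, but this must be established in the cells at hand. Use a double knockdown if neither has an effect.

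Agreement makes p38β the probable mediator, which rescue with active p38β can test. Leave migration's arrow open meanwhile. Route it elsewhere if verified family inhibition has no effect or restoring every relevant isoform fails.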